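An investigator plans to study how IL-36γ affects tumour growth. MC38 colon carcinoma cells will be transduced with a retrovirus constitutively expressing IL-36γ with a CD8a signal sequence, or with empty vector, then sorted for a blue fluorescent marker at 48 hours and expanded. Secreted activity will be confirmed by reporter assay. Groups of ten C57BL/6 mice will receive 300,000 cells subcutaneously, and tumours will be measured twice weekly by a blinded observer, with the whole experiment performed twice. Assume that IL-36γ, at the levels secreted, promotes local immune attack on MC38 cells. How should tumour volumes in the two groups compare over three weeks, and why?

Let's start with what the calipers feel: a lump of tumour cells, stroma, immune cells and fluid. IL-36γ could add inflammatory swelling and hide some killing. That might matter while the lumps are a few millimetres across, but it is unlikely to keep pace with three weeks of MC38 growth.

Now let's imagine that IL-36γ provoked no immune attack. Could we still get smaller tumours? The cells express it before implantation, so a secretory burden or autocrine effect might slow growth or impair engraftment. We would need a sustained growth penalty or a large loss of the inoculum to produce a big gap. Neither is especially likely from secreting this cytokine, and a marked defect should show during expansion. Sorted populations also average out integration effects, while both groups share the transduction and the potentially immunogenic blue marker. Without immune attack, we would expect broadly overlapping curves.

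What if immunity strikes early and stops some implants from taking? That is still the effect we assumed. It limits the interpretation to tumours exposed from the outset, since treatment of established tumours is a separate question, but it does not change the comparison.

We should therefore expect the IL-36γ tumours to grow more slowly and be clearly smaller by weeks two to three, with some possibly regressing or never appearing, while controls grow progressively. The reason is that locally secreted IL-36γ stimulates dendritic cells and promotes interferon-γ-producing T cell and NK cell responses against the tumour.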